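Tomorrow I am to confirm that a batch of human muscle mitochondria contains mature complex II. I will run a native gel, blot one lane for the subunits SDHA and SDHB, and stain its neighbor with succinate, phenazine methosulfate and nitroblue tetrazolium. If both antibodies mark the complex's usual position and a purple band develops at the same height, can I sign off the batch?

The purple band forms where active enzyme oxidizes succinate and reduces the dye. Misidentification arises when assembly intermediates are named by adding masses. On 10% native gels, the purified human assembly factor SDHAF4 forms a ladder and moves a 100 kDa SDHA complex to about 150 kDa. Labs' results differ, so that work calls for purified standards and co-immunoprecipitation in one's own system.

My identification rests on activity and subunit blots, with no sum involved. If they coincide, I will record mature complex II and sign off.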